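## An EttA target can leave no toeprint

In purified E. coli translation reactions, some mRNAs encoding an early pair of acidic residues (adjacent or separated by one) yield more protein with EttA, yet give no toeprint at that motif without the factor. The ATPase-deficient mutant EttA-EQ2 reveals a band there. Changing the acidic residues to Asn or Gln removes both the band and the response to EttA.

Comparing only buffer with active EttA can therefore make you dismiss a real site. On aceB, both lanes miss the site that EQ2 reveals. On mgtL, buffer misses it, active EttA shows it, and EQ2 gives a stronger band.

Why the buffer lane lacks the band is unproven. Ribosomes might fall off at the motif, as they reportedly do on mgtL, or they might pause too briefly or unstably to give a toeprint. The EQ2 lane locates the site either way.

## Three treatments on two templates

By default, run 5 µM EttA-EQ2 alongside buffer and active EttA. Use active EttA at 5 µM too, a dose that raises protein output. Incubate 1 µM mRNA with 2 µM EttA-free ribosomes in the PURExpress ΔRibosome kit for 15 minutes at 37 °C. Allow for EQ2 arresting cell growth when you produce it.

EQ2 also traps ribosomes at initiation, regardless of the motif. Mark the start codon with retapamulin or thiostrepton, and repeat all three treatments on a template with both acidic residues neutralised. Assign a band to the motif only if it disappears on that template. The band can map to a codon beside the acidic ones.

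## Where EQ2 helps

Not every target needs EQ2. On yjbJ, the band is visible with buffer, cleared by active EttA and only faint with EQ2.

Nor is every acidic pair a target. An early pair alone can give little or no EttA dependence, and in cell reporters at least one motif loses nearly all its effect when moved about 20 residues downstream. For other mRNAs, confirm that reporter output responds to EttA, and allow for either toeprint pattern. Trapping at the motif is unproven outside purified reactions.

## Deciding whether to keep the EQ2 lane

Start with one EttA-responsive template and its neutralised partner. If buffer already gives a native-only band that active EttA clears, you can omit EQ2 for that template. If it does not, keep EQ2 and look for a native-only band in that lane. Should only the initiation band appear, a lower EQ2 dose is unproven but is the first thing to try, with aceB as a positive control. Do not reject a site on blank lanes alone.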